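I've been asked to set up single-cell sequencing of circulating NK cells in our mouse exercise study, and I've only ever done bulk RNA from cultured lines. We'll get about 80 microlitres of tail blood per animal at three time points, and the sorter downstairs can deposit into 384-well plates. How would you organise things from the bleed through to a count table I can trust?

I'd index sort fresh NK cells into 384-well lysis plates, freeze them, and have a core run Smart-seq3 once all time points are collected. Pilot the whole process on two spare mice first. Mice are your replicates, so aim for about six per group and 100 to 200 cells per bleed.

Bleed into EDTA at the same time of day and interval after exercise, handling controls identically, because NK counts shift within minutes. Check the cumulative volume against your animal protocol. Expect several thousand NK cells in 80 µl, and considerably fewer after processing. Lyse red cells, block Fc receptors and stain for 20 minutes on ice, keeping washes few. Gate live CD45-positive, NKp46-positive singlets negative for CD3, CD19 and Ter119, and record CD27 and CD11b for maturation. Counting beads in a small aliquot will give you absolute numbers.

Sort in single-cell mode with a 100 µm nozzle into the core's lysis buffer, typically 3 µl. Check alignment in the corner wells, since missed drops are a common failure. Mix groups on each plate, and reserve a few wells for no-cell and 10 pg RNA controls. Seal, spin, freeze on dry ice and store at minus 80 °C.

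Prepare libraries in batches that mix time points, starting at around 23 PCR cycles, and aim for 250,000 to 500,000 reads per cell. The zUMIs pipeline will produce the count table. Start by keeping cells with over 1,000 genes and under 10% mitochondrial reads, then adjust to the distributions. Confirm Ncr1 and Nkg7 expression and nearly empty blanks.

Red cells that survive lysis can accompany sorted cells, leaving globin in a large minority of passing wells. The Ter119 gate may not catch them all, so plot Hba-a1, Hba-a2, Hbb-bs and Hbb-bt per well, starting with the pilot. Keep clear NK cells with enough non-globin reads, record their globin fraction and drop those genes.

Sum counts per mouse and time point, and analyse them like bulk data in limma, accounting for repeated sampling. If globin fraction varies between bleeds, add it as a covariate and confirm your main results in globin-free wells.

If rare subsets matter most, hashtagged, pooled samples on 10x will give you more cells. If you only need average expression changes, low-input bulk sequencing of 500 sorted cells is cheaper.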